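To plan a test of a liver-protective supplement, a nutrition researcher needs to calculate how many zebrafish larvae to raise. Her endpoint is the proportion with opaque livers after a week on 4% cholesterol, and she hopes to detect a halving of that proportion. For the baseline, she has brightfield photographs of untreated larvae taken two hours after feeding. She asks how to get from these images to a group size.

Cholesterol-induced opacity emerges most reliably after about two days without food. Observed incidence equals responder frequency times the fraction visible, so her photographs may miss a third of responders. That shrinks the expected difference and inflates the required sample. One day's fast helps little.

She should remeasure baseline incidence, p, after 48 hours in food-free water, power the test for p versus p/2, and fast every arm identically. Plain-diet siblings must stay clear, since starvation also causes steatosis. Evidence for this timing is thin, so she should check individuals at 0, 24 and 48 hours.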